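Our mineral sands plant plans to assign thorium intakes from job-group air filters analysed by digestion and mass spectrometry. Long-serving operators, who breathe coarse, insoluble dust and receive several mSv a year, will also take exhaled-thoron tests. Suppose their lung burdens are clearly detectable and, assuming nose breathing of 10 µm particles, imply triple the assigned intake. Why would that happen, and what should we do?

Bioassay can exceed job-group air estimates severalfold in such workers, and which is right isn't established. Samplers may miss coarse dust, averages may misrepresent individuals, or the model may underestimate deep-lung deposition. Alpha self-absorption cannot affect your digested filters.

Recalculate with 5 and 15 µm dust and mouth breathing. Finer dust or mouth breathing shrinks the intake gap but raises dose per becquerel, so the air records may still understate dose.

Use arithmetic group means, sample these operators repeatedly and continue bioassay. If it stays higher, tighten dust controls and investigate samplers and particle size.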